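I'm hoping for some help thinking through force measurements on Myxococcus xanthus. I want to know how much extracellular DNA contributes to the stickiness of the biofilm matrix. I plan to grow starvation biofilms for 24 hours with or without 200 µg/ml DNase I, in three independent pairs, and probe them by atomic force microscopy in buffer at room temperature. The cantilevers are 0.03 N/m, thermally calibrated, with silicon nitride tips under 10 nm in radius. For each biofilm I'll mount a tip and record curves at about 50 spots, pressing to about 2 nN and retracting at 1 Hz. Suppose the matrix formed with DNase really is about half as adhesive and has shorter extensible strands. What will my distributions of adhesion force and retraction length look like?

Each retraction pulls on a few matrix strands, and their number, length and attachment points vary between spots, so even one biofilm gives widely scattered values. Your soft cantilever resolves tens of piconewtons, which suits these events.

The tip may pick up matrix over 50 contacts. To erase a twofold difference, though, that coating would have to dominate adhesion regardless of the surface beneath it. Each biofilm gets its own tip, so any coating comes from the sample being measured, and both groups undergo the same loading and number of contacts. Pickup should mainly add scatter, and plotting force against curve number will reveal any drift.

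Expect broad, right-skewed, overlapping distributions, with the direction of the shift consistent across your three pairs. Untreated biofilms will show larger adhesion forces and a long tail of retraction lengths, often with multiple sawtooth ruptures. The DNase biofilms will centre at roughly half the force, with retraction lengths shifted to shorter distances and far fewer long pulls.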